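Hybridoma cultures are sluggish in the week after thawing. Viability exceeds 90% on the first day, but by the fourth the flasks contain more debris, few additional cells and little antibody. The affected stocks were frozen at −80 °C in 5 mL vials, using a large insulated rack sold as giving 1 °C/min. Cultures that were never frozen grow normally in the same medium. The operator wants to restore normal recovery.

**Possible cause:** The rack may cool too quickly. Passive devices sharing a rating can vary roughly threefold in cooling time, and first-day staining misses slowly developing injury.

**Check:** Load the rack normally and log the temperature inside one vial holding the working volume of freezing medium. Across about four runs, falling from −10 to −40 °C should take around half an hour.

**Remedy:** If cooling is much faster, insulate or replace the rack and log again. Accept the fix once pilot thaws show stable viability, growth and accumulating antibody through 96 hours.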